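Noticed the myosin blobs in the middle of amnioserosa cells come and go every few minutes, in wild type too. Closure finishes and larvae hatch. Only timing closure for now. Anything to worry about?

No, that's normal. Amnioserosa cells have a pulsatile medioapical actomyosin network, in which myosin gathers into foci, contracts the apical surface and disperses again every few minutes. The pulses are most obvious early in dorsal closure, and the cell shape fluctuations die down as it proceeds. With the same behaviour in wild type, closure finishing and larvae hatching, you can carry on.

For timing closure, you don't need to resolve the pulses, and a frame every two to five minutes is plenty. Use the same start and end landmarks for every embryo, and keep the temperature constant across genotypes, since it strongly affects the rate.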